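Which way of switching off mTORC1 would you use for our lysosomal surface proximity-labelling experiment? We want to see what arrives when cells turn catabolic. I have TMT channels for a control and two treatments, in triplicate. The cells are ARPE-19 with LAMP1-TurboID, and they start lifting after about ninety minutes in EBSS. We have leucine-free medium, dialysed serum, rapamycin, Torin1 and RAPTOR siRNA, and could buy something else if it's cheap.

I'd use amino acid withdrawal to define arrivals, with Torin1 for comparison. Starvation switches the Rag GTPases and releases mTORC1, whereas Torin1 traps it on lysosomes, possibly excluding other proteins. Don't require hits to appear in both: TFEB accumulates with Torin1, but AP-5/SPG11/SPG15 can arrive with starvation and leave with Torin1.

Buy amino-acid-free DMEM/F12 and add 10% dialysed serum, which should help attachment. Treat for 60 minutes:

- The control gets amino acids added back, plus DMSO.
- The starved group gets DMSO only.
- The inhibitor group gets amino acids plus 250 nM Torin1.

Add 500 µM biotin for the last 10 to 15 minutes. Pilot attachment, phospho-S6K, mTOR/LAMP1 staining and biotinylation in your cells first, coating with fibronectin if needed.

Leucine-free medium with dialysed serum is a gentler, usually weaker fallback. Skip rapamycin, which inhibits incompletely, and RAPTOR siRNA, which is too slow to capture arrivals.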